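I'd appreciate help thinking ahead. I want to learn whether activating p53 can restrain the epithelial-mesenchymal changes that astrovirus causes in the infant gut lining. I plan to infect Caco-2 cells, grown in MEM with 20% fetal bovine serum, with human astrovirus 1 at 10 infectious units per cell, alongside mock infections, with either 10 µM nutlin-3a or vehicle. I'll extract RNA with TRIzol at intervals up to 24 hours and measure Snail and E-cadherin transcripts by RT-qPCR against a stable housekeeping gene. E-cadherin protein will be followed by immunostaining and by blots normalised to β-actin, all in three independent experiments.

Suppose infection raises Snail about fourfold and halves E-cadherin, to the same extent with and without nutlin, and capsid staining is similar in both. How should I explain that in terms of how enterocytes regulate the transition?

My first thought is to ask what really differs between the nutlin and vehicle wells. Nutlin-3a blocks MDM2 from binding p53, so it needs functional p53 to stabilise. Caco-2 cells carry a truncating TP53 mutation and lack functional p53. The intended contrast, active against inactive p53, is therefore missing, and I would expect matching results whether or not p53 restrains this transition in normal enterocytes. Similar capsid staining tells me that infection was comparable, but says nothing about whether the drug worked.

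Could the marker changes themselves be peculiar to a cancer line? Infected and mock cells share that background, so it cannot by itself produce fourfold more Snail and half the E-cadherin. It might alter their size relative to infant gut, which limits generalisation without erasing the observation. The p53 defect does not cancel in the same way, because it removes the very response being tested.

So I would not explain this as enterocytes regulating the transition independently of p53, or as the virus overriding it. I would say that astrovirus induces EMT-like marker changes in cells lacking functional p53, and that restraint by p53 remains untested. I would check p21 and MDM2 induction by nutlin, expecting essentially none, alongside a p53 wild-type positive control. Then I would ask the question in TP53 wild-type human intestinal enteroids, ideally infant-derived, with a matched TP53 knockout, confirming p21 induction and comparable infection and viability before interpreting Snail and E-cadherin.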